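When moving a CD8+ T cell assay from cytomegalovirus AD169 to the clinical-like TB40-BAC4, one might expect pp65 recognition to persist. AD169-infected fibroblasts stimulate pp65-specific T cells despite all four classical immunoevasins, and TB40-BAC4 lacks US2, US3 and US6, retaining only US11. Yet HLA-A*02:01-restricted clonal T cells against the pp65 NLV epitope release only background IFN-γ overnight when first added to MRC-5 fibroblasts 48 hours after TB40-BAC4 infection at a multiplicity of 5. Adding IFN-γ before or after infection does not rescue recognition. On the same targets, HLA-A*02:01-restricted IE-1 recognition is strongly suppressed, while HLA-C*07:02-restricted IE-1 recognition persists.

A likely but unproven explanation is that AD169's abundant pp65 is presented before evasion takes hold, whereas a smaller supply is vulnerable to US11, although genes missing from AD169, such as UL135, could instead dampen the response. Don't assume that deleting US11 restores the signal.

Background is possible in that 48-hour design, but don't assume it in continuous co-culture. T cells engineered with HLA-A2-restricted pp65-specific receptors and added at infection release clear IFN-γ at 24–48 hours against TB40-infected MRC-5 (multiplicity 0.1–1). They also suppress virus carrying all four immunoevasins, and higher-avidity receptors work better. A highly active pp65-specific line can degranulate against fibroblasts infected with clinical-like Merlin. Timing, dose and effectors differ between these designs, so don't credit timing alone. Whether the loss extends to other pp65 epitopes, allotypes, cell types or cross-presentation isn't established.

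Plan the assay as follows.

1. Test your clinical-like strain directly, alongside uninfected, peptide-loaded and AD169-infected targets from the same fibroblast line. AD169 remains a useful positive control, though its pp65 signal declines over time.
2. Test the same infected cells with an HLA-C*07:02-restricted clone against the IE-1 CRV epitope, using fibroblasts carrying both allotypes, such as MRC-5. HLA-C*07:01 cannot substitute. Pretreat targets with 300 U/mL IFN-γ for 72 hours before infection, which raises this control response to TB40-BAC4 from detectable to unimpaired.
3. Results differ between labs, so check your own virus stock, fibroblasts and effectors on one pilot plate. Add T cells either at infection or at 48 hours, keeping dose equal, and read undiluted supernatants from both arms after 24 and 48 hours of co-culture.
4. If you need a pp65 signal and the pilot gives none despite working controls, first try longer continuous co-culture, higher-avidity effectors or a different dose, one at a time.

Commit to a pp65 readout only under conditions where your clinical-like strain itself gives a signal, however strong the response to AD169.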